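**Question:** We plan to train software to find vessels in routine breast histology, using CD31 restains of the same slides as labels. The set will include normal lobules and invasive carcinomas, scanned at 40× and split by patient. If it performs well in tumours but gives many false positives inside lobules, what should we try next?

**Best answer:** Your labels treat one signal as the definition of a structure, so variants lacking that signal become background. X-ray work on peptides has this problem: some β-sheet fibrils lack the signature peak, possibly because they pack differently, and get declared sheet-free.

Your "false positives" could be real capillaries, which further training would teach the software to ignore.

In normal lobules, most capillaries can be CD36-positive with no detectable CD31 or von Willebrand factor. Carcinoma vessels mostly show CD31 without CD36. Reports differ between labs, so stain a few of your sections for both. Inspect disputed objects for single-file red cells, a laminin sheath and continuity with known vessels. If they qualify, relabel using either marker, leaving out adipocytes, and retrain.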